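Dear student,

A droplet of drug separating from solution can crystallize and remain perfectly round. If it adopts an unfamiliar crystal form, it can even keep a Raman band where the melted drug has one. A chemist watching only that band calls it amorphous, until a test for crystalline order says otherwise.

RNA can be equally deceptive. When transcription is halted by leaving out a nucleotide, some polymerases overrun the halt. Their products can match the length expected from another start site, and it takes a look at the RNA's beginning to distinguish them. In both cases, agreement in one measurement hides a difference in kind. Now consider your plan.

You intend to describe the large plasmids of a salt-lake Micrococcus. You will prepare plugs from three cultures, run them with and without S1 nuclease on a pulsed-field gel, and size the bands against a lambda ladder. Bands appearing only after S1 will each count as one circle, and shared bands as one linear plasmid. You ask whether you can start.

Your shared band is as ambiguous as that Raman band or RNA length. A circle may be stuck in the untreated well and, after opening, run level with a linear plasmid. You would miss it altogether. I don't know that your strain has such a pair, but three cultures won't tell you. There is also a complication peculiar to these gels: some circles form bands without S1, so your "linear" plasmid might be nothing of the sort.

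Make the plugs, but regard the band count as a floor. Obtain the genome sequence, prepare a Southern probe specific to each replicon, and keep the wells when you transfer both lanes. A retained circle should give signal in the well before treatment and in the band afterwards. Then cut each apparently linear plasmid once, well away from its predicted ends. One full-length fragment means a circle. Two shorter fragments mean a linear plasmid, though you may need a probe on each side of the cut to see both.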